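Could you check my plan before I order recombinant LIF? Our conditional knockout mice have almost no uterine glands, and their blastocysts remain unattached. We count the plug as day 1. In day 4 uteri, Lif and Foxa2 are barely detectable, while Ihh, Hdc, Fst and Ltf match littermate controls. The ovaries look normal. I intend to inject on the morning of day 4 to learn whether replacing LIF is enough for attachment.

Go ahead with day 4. That schedule can mislead when a weak progesterone response slows uterine priming, so that LIF arrives before the tissue can respond. The sign would be low Ihh, Hdc and Fst with high Ltf. Yours match controls, so there is no reason to postpone the dose.

Give LIF intraperitoneally that morning, and give vehicle to other knockouts. On day 5, inject blue dye and collect both groups alongside littermate controls. Count the blue bands, and confirm attachment by COX2 staining around the embryos.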